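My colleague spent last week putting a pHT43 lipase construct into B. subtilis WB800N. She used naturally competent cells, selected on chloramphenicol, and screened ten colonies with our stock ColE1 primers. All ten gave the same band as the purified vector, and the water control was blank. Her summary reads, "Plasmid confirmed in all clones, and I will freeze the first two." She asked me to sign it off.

I cannot approve this yet, because untransformed WB800N should give that band too. The strain has an old pBR322 derivative at ispA, which contributes the ColE1 origin, bla, much of tetA, and cat split by neo. A water control cannot reveal this. Growth on chloramphenicol is also inconclusive, since pHT43 can recombine with those sequences and confer resistance without persisting as a plasmid. Even a lipase amplicon could come from an integrant.

She should restreak several candidates and add the parent strain as a control. After incubating the cells in 1 mg/mL lysozyme at 37 °C for 30 minutes, she should miniprep them and load each sample, cut and uncut, next to the original construct. I will sign for any clone with free plasmid and all predicted fragments, provided the parent shows neither. A neomycin patch is a useful extra, as lost resistance points to replacement of the split cat, but it cannot substitute for the gel.

Her clones may prove sound. If the host is negotiable, however, I recommend KO7, which lacks these remnants.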